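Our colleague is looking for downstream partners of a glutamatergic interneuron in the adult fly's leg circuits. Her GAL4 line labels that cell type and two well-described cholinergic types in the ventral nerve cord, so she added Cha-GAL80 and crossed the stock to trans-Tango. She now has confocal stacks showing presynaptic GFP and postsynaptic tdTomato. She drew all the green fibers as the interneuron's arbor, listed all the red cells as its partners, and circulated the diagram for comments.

The detail that stands out is that the two cholinergic types were dismissed on genotype alone. Nobody has looked to see whether they lost GFP. GAL80 can silence one group and fail throughout another that expresses the same gene, probably because GAL4 and GAL80 levels differ among cells. In the clock system, Clk206-GAL4 with cry-GAL80 still labels the CRY-positive s-LNvs and DN1as. No general failure rate is known, so her own tissue has to settle the matter.

Any surviving group would add both its branches and its partners to her diagram. I would revise it in this order:

1. List all three types from the parent line. Strike one off only after counterstained nerve cords show that it lacks the reporter. This matters most, because every later assignment depends on it.

2. Inventory the green somata in each specimen, using position and a marker such as anti-ChAT. Use the trans-Tango genotype itself, with the parent pattern as a guide to where to look.

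3. Wherever a cholinergic type remains labeled, trace it first from its known single-cell anatomy. One missing thin branch does not show that the cell is absent.

4. Give the remaining fibers provisionally to the glutamatergic interneuron. Leave bundles that cannot be separated unassigned. If the labeled types share a path, elimination cannot establish ownership there.

5. Check the arbor, particularly its endpoints, with an independent, narrower driver, and inventory that driver's somata as well. A weak split-GAL4 may need a bright cytosolic reporter such as 20xUAS-6xGFP.

6. Repeat trans-Tango with the independent driver and give most weight to partners that recur.

If the inventory shows the interneuron labeled alone, she can skip the elimination and trace it directly. Until then, the red cells are candidate partners of whichever neurons are green.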